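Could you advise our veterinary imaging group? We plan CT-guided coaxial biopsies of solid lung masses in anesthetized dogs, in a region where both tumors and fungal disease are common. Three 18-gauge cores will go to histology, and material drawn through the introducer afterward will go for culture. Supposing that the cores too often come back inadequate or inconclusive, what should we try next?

Before buying a different needle, look at where your specimens go. You collect two kinds, but only one is ever examined for tumor. When two imperfect ways of sampling fail in different cases, even the poorer one can recover some of what the better one loses. Its value depends on how little their failures overlap.

Your cores are probably the better tumor sample, and the aspirate is the one that nobody reads. A dog whose cores miss could therefore go home undiagnosed while its tumor cells sit in a culture bottle. In human lung biopsy, examining both roughly halves missed cancers, although the evidence is retrospective and the reason is unknown. In dogs, treat this as a suspicion to test.

I would try a cell block from part of the aspirate. After coring, remove the gun, attach a 10 mL syringe to the introducer, and aspirate before withdrawing, which needs no further puncture. Keep the culture portion sterile and unfixed, and put the remainder in formalin for paraffin embedding. Do this even when the cores look good, and count malignancy in either specimen as positive. Record the two results separately, and establish diagnoses by surgery or follow-up. If the addition helps in dogs, some confirmed cancers should appear in the block alone.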